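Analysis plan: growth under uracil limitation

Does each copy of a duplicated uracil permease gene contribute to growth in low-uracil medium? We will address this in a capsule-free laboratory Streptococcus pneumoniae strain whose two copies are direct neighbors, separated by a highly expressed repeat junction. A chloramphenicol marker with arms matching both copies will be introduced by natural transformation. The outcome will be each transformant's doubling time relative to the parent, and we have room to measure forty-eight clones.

The unit of comparison will be the mapped genotype. A pneumococcal duplication like ours can yield nothing but first-copy insertions, all with the parental phenotype. The cause is unresolved, and we do not presume that our locus behaves this way. Even so, forty-eight unchanged doubling times would not show that the copies substitute for each other.

1. We will perform several independent transformations, each using 10 μl from each of six serial tenfold dilutions of donor DNA. About twelve colonies will be picked overall from the most dilute reactions that produce any. The dilution is intended to favor single insertions.

2. Before measuring growth, we will assign each insertion by copy-specific PCRs and confirm the duplication by junction PCR. The parent will serve as the control. Junction loss or insertion in both copies will exclude a clone. Every later conclusion rests on this step.

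3. Where both knockout classes are available, we will compare doubling times among independent clones of each and the parent, and build nothing further.

4. Where one is lacking, we will first try a construct with one arm in sequence unique to that position. Its success is uncertain, and it will fail if the insertion itself is toxic.

5. If the second copy remains out of reach, we will compare promoterless, native-promoter, and junction-plus-promoter GFP plasmids. Three cultures of each will be grown to an OD660 of 0.5, and cells from 1 ml will be resuspended in 200 μl of PBS for fluorescence readings. Growth will be recorded because the junction plasmid can slow it. Higher fluorescence from that plasmid will count as support for a role of the second copy, short of proof that it is required.

We will describe a copy as required or dispensable only when we have measured its own mapped knockout with the duplication intact.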